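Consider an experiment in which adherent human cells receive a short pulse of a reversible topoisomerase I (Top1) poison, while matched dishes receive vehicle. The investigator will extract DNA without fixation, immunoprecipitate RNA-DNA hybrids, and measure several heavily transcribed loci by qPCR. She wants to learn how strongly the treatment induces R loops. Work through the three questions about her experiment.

A poisoned Top1 complex can reseal its DNA once the drug leaves, but becomes a permanent nick if SDS arrives first.

**1. Why would the fastest possible harvest mislead her?**

The trapped complexes sit near the induced hybrids, and nicks there probably let those hybrids unwind as DNA is extracted. Transient increases may disappear completely, while persistent ones look much smaller. Vehicle cells contain few complexes, so the error survives division by the control. Neither spike-in normalization nor RNase H digestion exposes it.

**2. How should she collect and quantify the samples?**

Above all, she should allow resealing before lysis. She aspirates the drug, rinses with warm PBS, and incubates in drug-free medium for 15 minutes at 37°C. Next she replaces the medium with SDS/proteinase K buffer at room temperature and scrapes. All dishes get the same interval, which she reports along with the pulse duration.

She adds a hybrid-containing standard before immunoprecipitation, divides each target's percent input by the standard's, and expresses treated values relative to vehicle.

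**3. How can she tell whether this works in her cells?**

The mechanism is an inference and the timing has not been broadly tested, so she makes three checks.

First, she runs immediate and delayed lysis together, expecting the delay to reveal more induction.

Second, she measures remaining complexes. Parallel dishes are lysed in 1% SDS without proteinase K, sonicated, and chilled on ice with 0.1 volume of 2.5 M KCl. She washes and deproteinizes the precipitate and assays the same loci. Persistent enrichment calls for testing further intervals and keeping the shortest that nearly clears it.

Third, she crosslinks at the pulse's end for R-ChIP, using catalytically inactive RNase H1, to confirm that the increase preceded recovery.

She omits recovery when fixing directly or measuring peak complexes, and cannot count on it near breaks that reseal slowly.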